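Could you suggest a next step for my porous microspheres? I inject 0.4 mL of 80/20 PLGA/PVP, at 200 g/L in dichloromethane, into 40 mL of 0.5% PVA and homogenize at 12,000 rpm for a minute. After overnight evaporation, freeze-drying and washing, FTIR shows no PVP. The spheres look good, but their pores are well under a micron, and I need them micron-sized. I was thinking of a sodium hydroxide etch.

Your oil-to-water ratio is 1% v/v, which is the likeliest cause, and particles made there keep mostly submicron pores even after etching. The useful range for this blend is about 2–2.5%. It sits a little beyond the bath's capacity for dichloromethane, roughly 1–1.5%, so a recipe in which all the solvent dissolves uses too little oil.

1. Double the injection to 0.8 mL, keeping the 40 mL bath and all other settings.
2. Prepare companion batches with 0.6, 1.0 and 1.2 mL. The range is not well established across polymer grades or mixers, so you need to locate your own peak. Expect pores to dwindle again by 1.2 mL, which is 3%.
3. Size the pores on several spheres per batch by SEM, and repeat your FTIR check.
4. Etch only if the best batch still needs opening. Use 0.25 M sodium hydroxide and ethanol, 30/70 v/v, for 0.5–3 minutes, then dilute fiftyfold in water. Watch the clock, because five minutes can destroy the cores.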